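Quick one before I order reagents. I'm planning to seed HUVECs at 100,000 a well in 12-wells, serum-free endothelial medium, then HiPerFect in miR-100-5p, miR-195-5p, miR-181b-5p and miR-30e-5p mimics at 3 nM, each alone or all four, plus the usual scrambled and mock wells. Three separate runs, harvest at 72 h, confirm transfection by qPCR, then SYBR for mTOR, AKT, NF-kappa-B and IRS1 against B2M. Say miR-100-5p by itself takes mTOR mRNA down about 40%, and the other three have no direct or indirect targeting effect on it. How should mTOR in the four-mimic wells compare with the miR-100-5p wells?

A mimic's guide strand loads into Argonaute and represses transcripts with matching seed sites, so each one acts largely independently unless the loading machinery is saturated. With 3 nM of each, your pooled wells get the same miR-100-5p dose as the single wells, within 12 nM total RNA.

Could that extra load stress the cells and pull mTOR down nonspecifically? It would take real toxicity, and 12 nM is a modest dose for HiPerFect. Any general fall in mRNA would also lower B2M and largely cancel on normalisation. Competition for Argonaute would, if anything, slightly weaken the repression, and I'd expect little of that at this dose.

So mTOR should be about the same in both conditions, roughly 40% down, or 0.6 of scrambled. That corresponds to a ΔΔCt of about 0.7 cycles. The other three mimics add no repression, and small differences between the pool and miR-100-5p alone across three runs will most likely be ordinary transfection and qPCR scatter. Go ahead and order.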